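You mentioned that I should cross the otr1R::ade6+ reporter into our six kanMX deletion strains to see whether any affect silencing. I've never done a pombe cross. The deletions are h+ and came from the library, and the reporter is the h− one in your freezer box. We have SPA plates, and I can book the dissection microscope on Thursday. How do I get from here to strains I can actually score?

Set up the crosses on Monday to dissect on Thursday, waking all seven strains on YES two or three days beforehand. For each cross, mix a match head of each parent in 10 µl of sterile water, spot onto SPA and incubate at 25 °C, since mating suffers when warmer. Check for four-spored asci on Wednesday.

On Thursday, streak a little onto YES and position about 12 asci per cross. Let their walls break down for 3 to 5 hours at 36 °C, then separate the spores. Grow for four days at 30 °C and replica plate onto YES with 100 µg/ml G418.

Six crosses is a lot for a first session, so random spores are a good fallback. Digest overnight in 0.5% glusulase, wash, and plate about 500 spores on YES.

Confirm the deletion and reporter by PCR in resistant colonies, expecting both in a quarter of all spores if unlinked. Don't pick by colour, because cells lacking the reporter are also red or pink. Check the native ade6 allele too, as library strains usually carry M210 or M216, and the paler M216 can mimic weak desilencing.

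Freeze three isolates per deletion with the reporter parent's allele. Score on low adenine (7.5 mg/l) after four days, beside that parent and a clr4 deletion carrying the reporter and the same allele. Red means silenced, while pink or white suggests a defect. Full desilencing tends to look nearly white with M210 but pink with ade6-DN/N, though shades vary between labs, so check against your clr4 control.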